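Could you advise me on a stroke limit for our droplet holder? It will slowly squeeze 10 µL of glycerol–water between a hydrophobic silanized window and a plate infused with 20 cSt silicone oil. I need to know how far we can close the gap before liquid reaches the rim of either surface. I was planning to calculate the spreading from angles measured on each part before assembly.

Set the limit from the assembled holder. Oil crosses to the window and widens its angle range, with no advancing or receding plateaus. That edge barely moves, while the infused end does most of the sliding. Assuming a dry or slippery window can therefore put the spreading on the wrong surface. Film slow cycles with oil present, measuring angle and contact radius at each end against gap. This captures the imbalance, though it has not been tested against dry angles for prediction. Stop the stroke before either measured edge enters your safety margin at the rim.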